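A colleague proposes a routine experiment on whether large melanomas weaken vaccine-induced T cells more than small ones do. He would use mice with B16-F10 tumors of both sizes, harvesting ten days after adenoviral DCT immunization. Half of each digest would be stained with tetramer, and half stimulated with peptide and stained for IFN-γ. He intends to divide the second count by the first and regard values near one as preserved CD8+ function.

Review: Both stains should stay, but the endpoint must change. Tetramer detects fewer DCT-specific cells than IFN-γ staining in this setting, so his ratio will exceed one even though the responding cells are impaired. He would conclude that function is preserved when it is not. Poor binding by cells with few or weak receptors probably explains the discrepancy.

He should add an unstimulated portion for background subtraction and tabulate the two counts separately for each tumor size. He should also collect spleens, which supply the reference for function.

Three readouts should replace the ratio. The first is IFN-γ fluorescence per responding cell. The second is the share of IFN-γ-positive cells that degranulate, as marked by CD107a. The third is peptide sensitivity, obtained from a tenfold dilution series with each sample expressed relative to its own 1 µg/mL response, after confirming that the curve levels off.

With those changes the experiment should proceed. He should conclude that large tumors do more harm if their responders fall further below splenic responders on these measures.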